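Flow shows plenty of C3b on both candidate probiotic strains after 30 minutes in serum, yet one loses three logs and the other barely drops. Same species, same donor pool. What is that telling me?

Both strains activate complement, but the survivor probably avoids effective membrane attack complex insertion, which C3b staining does not measure.

1. Most likely, long O-antigen or capsule keeps complement away from the outer membrane. Compare LPS on a silver-stained gel and check the capsule loci.
2. The survivor may recruit factor H or C4BP and stall the cascade. Many C3b antibodies also detect inactive iC3b, so stain for iC3b and both regulators.
3. Proteins such as TraT or Iss may hinder the terminal steps, so check the genomes.

Start by staining for C5b-9 neoepitope with a membrane permeability dye at 10 and 30 minutes, using heated serum as background. Low C5b-9 suggests a stalled cascade, while plenty on intact cells suggests failed insertion. Treat the survivor as serum resistant for now, though phagocytes in whole blood may still clear it. If these are LB-grown E. coli, retest the sensitive one after growth in M9 glucose before calling it safer, since some strains then survive serum.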